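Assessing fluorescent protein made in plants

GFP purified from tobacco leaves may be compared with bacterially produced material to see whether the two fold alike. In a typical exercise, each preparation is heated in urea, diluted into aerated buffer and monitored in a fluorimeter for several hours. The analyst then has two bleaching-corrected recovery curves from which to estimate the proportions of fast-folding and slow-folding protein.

Fluorescence returns as mature molecules refold, but apparently also as immature ones fold and then oxidize. This maturation typically supplies 10–20% of recovery, near 0.02 min⁻¹, and counting it deflates both folding fractions. Fit three rising exponentials with free rates. Separately, denature each preparation with 5 mM dithionite, dilute into aerated buffer without it, and fit one exponential to the reoxidation. If that rate matches the slowest phase, exclude that phase and divide each faster amplitude by the sum of those two. The assignment is indirect, so check that removing oxygen suppresses the phase.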